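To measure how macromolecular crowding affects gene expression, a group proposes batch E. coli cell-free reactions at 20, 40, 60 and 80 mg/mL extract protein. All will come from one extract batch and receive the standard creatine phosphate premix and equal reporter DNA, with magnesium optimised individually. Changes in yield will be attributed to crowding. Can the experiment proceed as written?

Model answer: Variation between extract preparations would normally be a concern, but a single batch supplies every tube.

A subtler difficulty is that the variable under study also sets the proportions of the mixture. When a fixed ingredient suits only one end of a series, a growing mismatch can pass for a direct effect of that variable.

Standard amounts of nucleoside triphosphates (NTPs) suit the 20 mg/mL end. Yield can fall roughly fivefold by 80 mg/mL, and the group would report severe inhibition by crowding, although much of the decline is reversible at the same protein density.

The design must allow for an NTP optimum that increases with extract. Each concentration needs 1×, 2× and 3× NTPs, where 1× is 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. One high dose will not do, since it inhibits dilute reactions. As the mechanism of rescue is unknown, the group should retune magnesium and report both the fixed-NTP curve and the best yield at each density.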